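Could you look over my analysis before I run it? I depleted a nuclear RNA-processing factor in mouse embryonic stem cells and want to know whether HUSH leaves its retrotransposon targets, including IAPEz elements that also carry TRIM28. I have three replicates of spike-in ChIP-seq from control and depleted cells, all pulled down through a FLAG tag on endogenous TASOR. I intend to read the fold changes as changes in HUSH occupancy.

The usual approach reads one subunit's signal as the whole complex, which can give the wrong sign if that subunit has other partners. MPP8 does: it also binds with TRIM28, so it can rise at IAPEz while HUSH is lost. You pulled down TASOR, however, which is the defining HUSH subunit, and you did so in both conditions. That ambiguity does not arise, so go ahead as planned. Calculate log2(depleted/control) from normalized TASOR signal for each repeat family, and report a reproducible decrease as HUSH loss, including at TRIM28-bound elements.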